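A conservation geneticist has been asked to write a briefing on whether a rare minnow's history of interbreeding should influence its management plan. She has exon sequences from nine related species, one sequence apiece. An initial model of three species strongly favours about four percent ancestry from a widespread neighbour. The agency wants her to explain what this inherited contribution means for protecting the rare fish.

**What must she establish before advising?**

She must establish that the contribution is real. With single sequences, decisive bpp support for weak introgression can depend on which species and other gene-flow events are modelled.

**How should she check?**

She should run all nine species, several triplets, and sets of about five containing lineages with major exchanges elsewhere. She should fit the larger sets with and without those exchanges.

**What if the verdicts differ?**

The briefing should call the ancestry unresolved and base no recommendation on it. Even the nine-species answer is not automatically correct.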